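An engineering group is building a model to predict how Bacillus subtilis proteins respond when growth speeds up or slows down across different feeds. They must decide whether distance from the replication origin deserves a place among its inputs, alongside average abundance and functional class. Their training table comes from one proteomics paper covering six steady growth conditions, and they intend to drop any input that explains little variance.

The decision depends on the slopes used as training targets. Each is measured as k = t + e, the true response plus error. If e is independent of both t and position, then

observed r² = true r² × Var(t)/[Var(t) + Var(e)].

When error variance equals true variance, half the explained variance disappears, and a useful input may be discarded. Study-specific effects that track position are worse, since they can reverse its coefficient. Even individual signs from one paper are unreliable.

The remedy is to shrink Var(e). A weighted mean of independent slopes has variance Σw²SE², where SE is each standard error and the weights sum to one. This is smallest when w is proportional to 1/SE², giving Σ(k/SE²)/Σ(1/SE²).

Accordingly, collect all wild-type, steady-state datasets with growth rates spanning at least twofold. Fit log copy fraction against growth rate within each, and train on the combined slopes, which describe an average across feeds.

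To expose remaining error, recompute them from about 100 random condition subsets at several sizes. If position's r² is still rising at the end, dropping it is premature.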